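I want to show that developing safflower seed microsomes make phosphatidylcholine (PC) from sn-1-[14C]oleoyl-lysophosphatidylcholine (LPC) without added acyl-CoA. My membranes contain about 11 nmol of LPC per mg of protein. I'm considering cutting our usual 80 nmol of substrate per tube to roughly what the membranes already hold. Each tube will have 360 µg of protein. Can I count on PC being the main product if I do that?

Yes, for this material and substrate. Use 4 nmol per tube in 0.1 M phosphate, pH 7.2, at 30 °C for up to 16 minutes, stopping before the LPC runs out. That makes PC the main product, although some hydrolysis continues.

Your usual dose is about twenty times the pool. A large excess can yield mainly free fatty acid and so hide transacylation. The evidence for that shift is thin, and neither its threshold nor its cause is known, so an exact match may not matter. You can check by running 4, 40 and 80 nmol at fixed protein, with heated-membrane blanks.

Separate diacylglycerol (DAG) on your plates too, because it can hold about a quarter of the product label. It probably comes from the new PC, but that is an inference, so report PC both with and without it.

Finally, digest the PC with phospholipase A2, since acylation by leftover acyl-CoA would leave the label mostly at sn-1. Go ahead with 4 nmol, and credit the PC to transacylation if sn-2 is substantially labelled.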